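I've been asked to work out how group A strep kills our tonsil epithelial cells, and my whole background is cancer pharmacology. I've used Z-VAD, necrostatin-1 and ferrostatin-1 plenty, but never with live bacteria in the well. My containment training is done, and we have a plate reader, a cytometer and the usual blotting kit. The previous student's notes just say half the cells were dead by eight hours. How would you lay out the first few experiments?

I'd reproduce the killing first, then ask which bacterial factor causes it, and leave the inhibitors until third. My leading suspects would be the pore-forming toxins streptolysin O and streptolysin S.

Start with the previous student's strain, grown without shaking in Todd-Hewitt broth with yeast extract to an OD600 of about 0.4. Wash the bacteria and infect nearly confluent cells in antibiotic-free medium at 1, 10 and 100 per cell, plating the inoculum to check the dose. Measure LDH and image PI uptake at two, four, six and eight hours, with uninfected, bacteria-only and full-lysis controls. Avoid MTT and ATP assays, because bacteria contribute signal. Choose conditions giving about half-maximal death on three separate days.

The big difference from a drug is that your dose grows. Count colonies at the end and watch for yellow medium, since acid can kill cells and distort LDH readings. If overgrowth dominates, wash at two hours and add 100 µg/ml gentamicin, remembering that this also stops extracellular toxin production.

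Next, compare live bacteria with heat-killed bacteria, fresh filtered supernatant and bacteria above a 0.4 µm insert, to see whether killing needs viability or contact. Inactive supernatant doesn't exclude toxins, since streptolysin O oxidises readily and S is largely cell-associated. Request isogenic slo, sagA and nga mutants and complemented strains now, as they give the cleanest answer.

Then try Z-VAD at 20 to 50 µM, Nec-1s at 10 µM and ferrostatin-1 at 1 µM, added an hour beforehand with matched vehicle and your usual positive controls. Check each against bacterial growth, because slowing the strep looks like rescue. Blot attached and floating cells together for cleaved caspase-3, phospho-MLKL and gasdermins D and E. Include gasdermin A if expressed, since the streptococcal cysteine protease SpeB activates it without caspases. If no inhibitor protects but a streptolysin mutant loses killing, pursue direct membrane damage. Confirm any drug rescue by knockout of the host target, since a drug can block a bacterial enzyme without slowing growth. Z-VAD can inhibit the Staphylococcus aureus cysteine protease staphopain A, for example. That may not hold for SpeB, but if Z-VAD protects, test your working concentration against purified SpeB with a fluorogenic substrate, alongside vehicle, no-enzyme and E-64 controls.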